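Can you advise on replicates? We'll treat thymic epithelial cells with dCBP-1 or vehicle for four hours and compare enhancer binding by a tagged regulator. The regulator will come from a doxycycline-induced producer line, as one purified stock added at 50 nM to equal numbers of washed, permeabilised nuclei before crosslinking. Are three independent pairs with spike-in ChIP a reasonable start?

An inducible protein alongside a transcription-targeting drug makes me ask whether treatment could change the amount available for detection. When treated cells make the protein themselves, even brief CBP/p300 degradation can increase its expression and potentially disguise weaker binding. Spike-ins don't fix that, so the inducer needs titrating in each arm.

For that to happen, the drug must reach the cells producing the protein. Yours is made elsewhere and pipetted in at a fixed concentration, so dCBP-1 has no route to its synthesis.

Go ahead with three pairs, each from a separately grown and treated culture. Add the same 50 nM to both arms, process each pair together, normalise to the spike-in, and analyse the paired differences at your enhancers.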